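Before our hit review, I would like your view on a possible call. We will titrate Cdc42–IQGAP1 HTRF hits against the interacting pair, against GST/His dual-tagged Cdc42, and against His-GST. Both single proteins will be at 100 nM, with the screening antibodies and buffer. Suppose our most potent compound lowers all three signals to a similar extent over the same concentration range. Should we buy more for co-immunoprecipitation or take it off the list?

Take it off the list. The ordinary reading of assay interference is right for this compound, because the His-GST wells contain neither Cdc42 nor IQGAP1 and their signal falls just as readily.

I would argue for keeping a hit if it lowered dual-tagged Cdc42 and left His-GST steady. Some disruptors of the native complex behave that way, and judging them on the dual-tagged protein alone wastes them. Such a hit deserves a binding comparison between GST-free Cdc42 and an unrelated protein with a matching tag and label.

Your design already includes the control that separates these cases. Protein concentration, antibodies and buffer are matched, and the tags alone respond at the doses that work in the primary assay. An effect on the tags, antibodies or light detection is enough to account for all three curves, and you need not identify which it is. The apparent potency therefore gives you no evidence of disruption.

Log the compound as interfering with His-GST detection, and spend the purchase money on the best hits that spare that control.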